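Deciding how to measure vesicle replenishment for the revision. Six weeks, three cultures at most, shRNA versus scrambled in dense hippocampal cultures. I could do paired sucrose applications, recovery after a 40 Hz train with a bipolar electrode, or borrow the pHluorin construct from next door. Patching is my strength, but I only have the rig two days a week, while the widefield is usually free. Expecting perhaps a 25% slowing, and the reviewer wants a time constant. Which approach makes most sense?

I'd use 40 Hz trains, which suit your patching and give a time constant per cell.

1. Deplete with about 100 pulses, then give a test train after 0.5, 1, 2, 5, 10 or 30 s, shuffled, resting a minute between trials.
2. Limit recurrent firing with APV and partial AMPA block (about 1 mM kynurenate), or record IPSCs in CNQX and APV if relevant.
3. Fit recovery of early test-train charge. Aim for seven cells per group per culture, blinded and interleaved, though 25% may be borderline with three cultures.

Pilot on your first rig day. If reverberation persists, switch to pHluorin, remembering that its decay reports endocytosis and reacidification, so you'd still need paired trains. Choose sucrose only if the claim concerns calcium-independent priming. It can itself raise access resistance and make recovery look slower, so you'd need to check access just before each application.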